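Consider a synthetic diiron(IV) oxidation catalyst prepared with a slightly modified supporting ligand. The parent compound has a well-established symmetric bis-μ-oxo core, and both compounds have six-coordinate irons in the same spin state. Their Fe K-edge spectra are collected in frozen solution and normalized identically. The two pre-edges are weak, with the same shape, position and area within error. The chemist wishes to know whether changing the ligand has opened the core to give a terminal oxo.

Pre-edge absorption arises when a 1s electron is promoted into the 3d levels. It remains faint near centrosymmetry and strengthens when short, unevenly placed covalent bonds introduce 4p character.

Interpretation becomes difficult when a diiron sample is much more intense than its symmetric reference. Either a terminal oxo or a lopsided closed core can produce a severalfold increase, and one must then distinguish them through the Fe–Fe distance and the Mössbauer equivalence of the irons.

Here there is no increase to explain. Both kinds of distortion would be expected to add intensity, yet the new compound is as weak as its parent. Direct comparison with the reference is therefore appropriate.

Fit both backgrounds in the same way, tabulate the areas with an uncertainty of at least 10%, and overlay the peaks to show their agreement in shape and energy. Report that the spectrum is consistent with a retained symmetric closed core and gives no sign of a terminal oxo. This question does not require a survey of distorted models.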